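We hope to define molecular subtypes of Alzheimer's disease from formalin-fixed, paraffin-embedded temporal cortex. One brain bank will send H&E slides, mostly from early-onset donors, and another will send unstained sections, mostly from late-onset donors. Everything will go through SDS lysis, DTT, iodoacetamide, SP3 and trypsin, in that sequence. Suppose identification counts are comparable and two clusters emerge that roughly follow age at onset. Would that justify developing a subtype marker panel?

It would not, because your preparation can create those clusters. When H&E-stained brain is reduced and alkylated before SP3, it loses up to 80% of its peptide yield, and profiles group by stain instead of by donor. In your cohort, stain also tracks onset. Comparable counts offer no reassurance, as equal peptide loading conceals the loss.

Prepare both banks' samples by binding and washing the proteins on the beads first. Then reduce and alkylate in digestion buffer, initially trying 45 minutes in 10 mM DTT at 50 °C and 45 minutes in 20 mM iodoacetamide at 22 °C in the dark. Finish with trypsin. This order brings stained tissue to about the unstained yield and lets profiles cluster by donor.

Before the main run, request paired stained and unstained sections from a few donors and split their lysates between both orders. Compare peptide per amount of tissue, and confirm that each donor's pair clusters together after reordering. Select markers only from data prepared with clean-up first, accounting for brain bank in the analysis.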